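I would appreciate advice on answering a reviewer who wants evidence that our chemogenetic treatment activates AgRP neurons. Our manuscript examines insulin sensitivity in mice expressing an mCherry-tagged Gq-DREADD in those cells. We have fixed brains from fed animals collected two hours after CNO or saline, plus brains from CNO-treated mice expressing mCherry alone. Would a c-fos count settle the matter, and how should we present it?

Yes, c-fos is appropriate. It can miss activation when AgRP neurons are stimulated through Gs, which can phosphorylate CREB without detectably inducing c-fos. Your receptor signals through Gq, which depolarizes these cells and induces c-fos strongly, so that concern does not apply.

Co-stain for c-fos and mCherry, and have a blinded observer determine the percentage of mCherry cells with positive nuclei. Plot one point per mouse. Report the difference between your CNO-treated DREADD group and each control group, with confidence intervals, beside representative images.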